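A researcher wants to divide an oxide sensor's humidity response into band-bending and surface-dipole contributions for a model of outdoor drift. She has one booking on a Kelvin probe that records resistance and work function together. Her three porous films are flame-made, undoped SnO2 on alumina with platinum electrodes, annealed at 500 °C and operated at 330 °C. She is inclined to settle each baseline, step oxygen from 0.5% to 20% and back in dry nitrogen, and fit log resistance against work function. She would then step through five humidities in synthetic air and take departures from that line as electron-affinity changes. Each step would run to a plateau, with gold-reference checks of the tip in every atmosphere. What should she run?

The oxygen line is a valid standard if oxygen changes band bending without appreciably changing electron affinity, and if resistance follows band bending in the same way in wet and dry gas. At 330 °C both are reasonable approximations. Molecular oxygen adsorption matters more on cooler surfaces, and even 0.5% oxygen should keep undoped SnO2 depleted. Fine flame-made grains may be depleted throughout, but fitting the slope accommodates much of that, and serious curvature would be visible. The return sweep would expose slow drying, while annealing at 500 °C makes grain growth during the booking unlikely. Leakage through adsorbed water on such hot alumina is also implausible.

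The humid runs do, however, change a second surface. The tip is much cooler than the film and can adsorb water, shifting its own work function without affecting film resistance. That shift would be absent from the dry calibration and would be counted entirely as a surface dipole. Gold checks are the right remedy, but their value depends on the gold's temperature, which is unstated. Cool gold can adsorb water much as the tip does, giving a reassuringly steady contact potential while both surfaces move. The tip would also be cooler there than above the heated sensor. The resulting error is uncertain, but tens of millivolts is plausible and could rival the signal.

She should run the oxygen and humidity sequences as planned on all three films, with the gold reference held at 330 °C and at the same tip spacing as the sensors. Hot gold should retain very little water and warm the tip comparably, so its apparent shift in each atmosphere can be subtracted before the remaining departures from the oxygen line are assigned to electron affinity.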